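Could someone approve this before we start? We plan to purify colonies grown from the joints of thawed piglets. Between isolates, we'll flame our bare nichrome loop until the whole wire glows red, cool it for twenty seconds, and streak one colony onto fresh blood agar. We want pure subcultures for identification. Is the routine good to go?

Best answer. People often worry about cooking the colony, but your cooling pause prevents that.

Depending on a flame alone can be risky, because a short exposure probably leaves organisms alive wherever they are shielded from the heat. That is the suspected trouble with swabbing these joints through seared skin, with its hair and folds. There, you apply 70% alcohol before flaming and sample a normal-looking joint first as a control.

Survival needs somewhere that stays cool, however, and a bare wire glowing along its length has no such place. Red heat incinerates whatever is on it, which is why this is the standard way to sterilise a loop. Run the routine as written, with the flame alone.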